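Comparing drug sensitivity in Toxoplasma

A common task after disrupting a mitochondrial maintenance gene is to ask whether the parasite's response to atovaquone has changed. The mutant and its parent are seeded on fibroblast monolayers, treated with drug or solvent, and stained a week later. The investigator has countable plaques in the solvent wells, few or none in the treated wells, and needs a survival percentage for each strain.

A plaque requires both survival and enough growth to clear host cells. Parasites with impaired mitochondrial DNA repair may survive atovaquone yet leave no clearing within a week. Empty wells therefore call for longer incubation. Shortening the exposure would measure a different property, recovery after washout.

Let about 500 tachyzoites per well invade for 4–5 hours, replace the medium with drug or solvent, and leave it on. Keep scoring plates still, and examine spares at high magnification on days 5 and 7. Clusters of healthy vacuoles indicate survivors that need more time.

Fix separate solvent plates on days 5–7, one treated set on day 5, and the main treated plates for all strains together at about day 12. Use methanol and crystal violet, count even small plaques, and report the fixation days. Each strain's percent survival is 100 × treated plaques / solvent plaques. Abundant early plaques suggest resistance, whereas exclusively late ones suggest tolerance.

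This timing rests on one mutant lineage, so confirm it with your spare plates.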